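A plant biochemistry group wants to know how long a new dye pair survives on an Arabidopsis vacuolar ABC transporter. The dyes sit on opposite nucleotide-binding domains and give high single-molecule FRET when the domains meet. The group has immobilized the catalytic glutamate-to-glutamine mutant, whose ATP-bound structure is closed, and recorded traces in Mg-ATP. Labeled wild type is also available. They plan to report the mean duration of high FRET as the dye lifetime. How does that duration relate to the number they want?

The only evidence that this protein stays closed is a structure, which reports abundance. A molecule that opens often and recloses quickly is also mostly closed.

High FRET ends through either opening or bleaching. Independent rates add, giving

1/τ_observed = 1/τ_closed + k_bleach.

The planned average therefore equals the dye lifetime only when opening is much slower than bleaching. A 30-second closure would make a 100-second dye appear to last 23 seconds.

For wild type, τ_closed ≈ 1/k_hydrolysis + 1/k_reopening. For the mutant, which escapes by reversing closure, τ_closed = 1/k_reverse. If hydrolysis is fast and the opening rates are similar, the mutation adds no time. It traps some transporters well, but that must be measured.

Record the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with 5 mM Mg-ATP and saturating substrate. Check closed occupancy, because vanadate leaves some transporters mostly open. Using recordings longer than the untrapped dwell, obtain k_bleach from irreversible losses, count reversible drops separately, and solve for τ_closed. If neither trap greatly outlasts both wild type and the dyes, divide total closed time by the number of bleaching events during closure. This gives the dye lifetime with openings censored.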